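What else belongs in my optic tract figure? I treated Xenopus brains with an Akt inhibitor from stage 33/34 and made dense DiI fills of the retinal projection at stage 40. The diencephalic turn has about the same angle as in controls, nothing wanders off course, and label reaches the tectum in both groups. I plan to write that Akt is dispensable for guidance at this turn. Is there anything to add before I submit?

Check the tract's thickness before writing that. Everything you describe could also happen if many fibers stopped at the turn, because the remainder would still trace the correct route.

With group labels hidden, divide the maximum width past the turn by the width at the turn, measuring perpendicular to the fibers with consistent landmarks. Do this for all well-labeled specimens, including the apparently normal ones. Untreated siblings should give roughly 1. Lower treated values, with a thinner distal bundle and endings at the turn, point to stalling that your present scores cannot show.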